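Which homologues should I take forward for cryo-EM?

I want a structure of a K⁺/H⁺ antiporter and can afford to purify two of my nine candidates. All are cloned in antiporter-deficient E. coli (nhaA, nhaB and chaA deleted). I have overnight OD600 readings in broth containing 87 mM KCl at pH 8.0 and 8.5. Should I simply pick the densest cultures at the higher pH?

Best answer: Picking survivors in potassium-rich broth is common, but it can discard good targets. Added K⁺ lets the host grow unaided at pH 8.0, while pH 8.5 can block even cells with functional antiporters. Rebuild your shortlist in tryptone and yeast extract with 100 mM HEPES–Tris, pH 8.0, omitting KCl and reading at 24 hours. Keep clones that grow alongside a known positive when vector and sodium-only antiporter controls don't. Validation is limited, so recheck negatives with KCl, and confirm transport in everted vesicles before paying for purification.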